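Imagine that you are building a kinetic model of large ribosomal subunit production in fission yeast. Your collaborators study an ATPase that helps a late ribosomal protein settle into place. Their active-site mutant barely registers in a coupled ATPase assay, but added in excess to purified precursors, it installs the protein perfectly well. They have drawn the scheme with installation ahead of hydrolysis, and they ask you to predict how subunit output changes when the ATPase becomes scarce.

Before you write any equations, ask what justifies that order. A coupled assay sees ADP only after the enzyme lets go of it. A mutant that splits ATP once and hangs on is nearly invisible, yet with plenty of enzyme around, every precursor gets its turn. So hydrolysis could come first. And when enzyme is scarce, the time it spends stuck may govern your whole prediction.

Ask your collaborators for three things. First, have them give stalled precursors buffer, ATP or non-hydrolysable AMP-PNP, starting at 1 mM for an hour, with each protein. Installation with the analogue supports their order. No installation leaves it undecided, because analogues are imperfect.

Second, request a single-turnover time course on particles with alpha-labelled ATP, denatured so that bound ADP gets counted. That tells you whether splitting happens early enough to matter.

Third, have them follow ATPase remaining on finished subunits over time, divided by a core ribosomal protein. That gives you the departure rate.

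Until then, model both orders, give release its own rate constant, and present a range of predictions.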